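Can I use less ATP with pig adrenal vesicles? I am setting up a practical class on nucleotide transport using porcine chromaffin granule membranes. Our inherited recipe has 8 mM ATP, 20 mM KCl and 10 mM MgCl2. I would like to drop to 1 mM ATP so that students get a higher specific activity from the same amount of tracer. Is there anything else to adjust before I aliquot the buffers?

Yes, adjust the chloride. Your recipe contains 40 mM once you count the magnesium salt. The best chloride concentration falls as ATP falls, so your change could push the assay deep into inhibition. With 1 mM ATP, bovine vesicles work best near 5 mM chloride and barely work above 50 mM. Pig membranes may differ, so check yours before the class.

Switch to 5 mM magnesium acetate and prepare a series at 0, 2, 5, 10, 15, 20, 30, 50 and 100 mM chloride, making up the salt difference with potassium acetate. Run each with and without bafilomycin, and choose the concentration giving the largest difference. Repeat this for any other ATP level you use.

Include creatine phosphate and creatine kinase to maintain ATP. Keep out phosphoenolpyruvate, which inhibits at tens of micromolar, and sulfate and phosphate, which inhibit at a few millimolar.

Your students may guess that excess chloride simply abolishes the voltage driving uptake. Oxonol V lets them test that, and they should find that most of its signal persists after transport has stopped.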